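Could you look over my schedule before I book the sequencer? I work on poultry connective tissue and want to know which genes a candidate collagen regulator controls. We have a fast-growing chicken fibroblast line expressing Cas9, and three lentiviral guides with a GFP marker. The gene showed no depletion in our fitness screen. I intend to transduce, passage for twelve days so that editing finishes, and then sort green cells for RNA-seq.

I would bring that booking forward to day 4, or day 2 if the gene proves essential. By day 12 there may be little left to measure, since a strong response on days 3–5 can disappear within the first week. Green cells include ones with working protein, which may outgrow the knockouts, and the knockouts may also adapt. Your screen excludes neither possibility.

Reports of this vary between labs, and chicken fibroblasts may keep a different schedule, so test it:

1. Collect pilot samples on days 2, 3, 4, 5 and 7, each with same-day non-targeting and safe-locus cutting controls.
2. At every collection, measure protein loss and the GFP fraction relative to transduced cells lacking Cas9.
3. Pick the first day with a reproducible signature, before green cells decline.
4. Sort eight replicates of a few hundred cells per guide. Effects will be diluted, so accept FDR below 0.1 and absolute log2 fold change above 0.2.
5. Confirm agreement across guides, adjacent days and a fresh transduction.

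An empty day-12 result alone would settle nothing.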